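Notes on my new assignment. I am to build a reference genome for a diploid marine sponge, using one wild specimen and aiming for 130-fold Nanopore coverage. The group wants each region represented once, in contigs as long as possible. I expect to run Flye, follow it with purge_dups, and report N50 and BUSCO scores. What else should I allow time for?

I should budget for reassembly in case one purge leaves many redundant allelic contigs, since purging never rebuilds contigs. I would drop reads aligning uniquely to flagged contigs, assemble afresh, and repeat until nothing is flagged. In small tunicate genomes this clears them, and early rounds usually gain contiguity. It hasn't been tested against re-purging and joining, and my sponge could lose real sequence. I'll pick whichever round best combines long contigs with low BUSCO duplication, keeping it only if completeness holds, it beats a re-purged draft, and unfiltered reads reveal no misjoins or collapses.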